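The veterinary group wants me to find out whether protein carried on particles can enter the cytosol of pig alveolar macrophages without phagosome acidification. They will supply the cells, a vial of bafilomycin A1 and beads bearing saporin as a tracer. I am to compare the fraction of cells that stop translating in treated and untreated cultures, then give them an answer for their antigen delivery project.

I should check whether bafilomycin really holds these phagosomes neutral. In the mouse dendritic line MutuDC, a weak acid signal survives 0.5 µM, as does saporin escape, whereas ammonium chloride leaves no measurable escape. Reports from different labs are mixed, and pig macrophages may behave differently.

I will therefore test both compounds against vehicle. With matching doses and timing, I will read the acid-responsive dye pHrodo in cells holding one labelled bead. Ionophore standards at neutral pH and about 6.5 must separate clearly. For ammonium chloride, I will first try the smallest dose that keeps fluorescence flat, checking that bead release and the reporter tolerate it.

What would explain a split between the drugs? A modest pH fall might be enough for escape. Alternatively, ammonium chloride might swell compartments, reroute them or keep cargo on the beads. None of these is proven, which limits my interpretation but leaves the bench work unchanged.

If escape survives with mild acidity remaining, I will tell the group only that strong acidification is unnecessary. If it survives verified neutrality, I will call acidification dispensable within our sensitivity.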